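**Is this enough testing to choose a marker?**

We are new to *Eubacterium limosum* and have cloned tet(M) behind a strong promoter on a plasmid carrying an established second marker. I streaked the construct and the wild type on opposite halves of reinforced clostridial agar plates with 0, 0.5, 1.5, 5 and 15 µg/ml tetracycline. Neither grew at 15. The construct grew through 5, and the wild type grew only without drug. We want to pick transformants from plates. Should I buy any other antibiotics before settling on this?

No, you can go ahead with tetracycline.

Further screening matters when a gene seems to give no advantage over the control. Such a failure applies only to the drug and medium tested, and widely spaced doses may have skipped a narrow window. You would then try related drugs, broth and closer steps before rejecting the gene.

Your wild type, however, stops at 0.5 µg/ml while the construct grows at ten times that dose. Your first drug already separates them on the medium you intend to use. The empty plate at 15 µg/ml just shows that protection has an upper limit. Finish with the ordinary checks.

1. Choose a dose comfortably inside the range. Your tested 1.5 µg/ml leaves about a threefold margin on either side.

2. Pour fresh plates of the same agar, adding tetracycline once it has cooled to about 50 °C. Keep them dark, because the drug is sensitive to light, and let them equilibrate in the anaerobic chamber.

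3. Transform the wild type with the plasmid, and take a second aliquot through the same procedure without DNA. Give both your normal recovery period.

4. Spread equal amounts on tetracycline. Also plate some of the transformation on the drug for your established marker, to show that DNA delivery worked. Fresh transformants are the real test, since a heavy streak can overstate resistance.

5. Incubate the plates together for the same time. You want distinct colonies from the transformation and a clear no-DNA plate.

6. Restreak several colonies and confirm the plasmid by PCR or plasmid recovery.

7. Record the strain, agar, dose and incubation time.

If those checks pass, list tet(M) as usable with tetracycline on that agar and start building your strains.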